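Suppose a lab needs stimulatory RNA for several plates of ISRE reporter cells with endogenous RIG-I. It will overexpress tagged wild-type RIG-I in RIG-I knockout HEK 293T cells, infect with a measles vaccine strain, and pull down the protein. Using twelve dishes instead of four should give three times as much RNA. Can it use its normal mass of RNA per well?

Keep the normal dose and expect clear stimulation. Stimulatory RNA per well equals the dose multiplied by the stimulatory fraction of the preparation. Tripling the dishes triples stimulatory and total RNA together, so that fraction stays the same.

A plentiful but inactive pulldown arises with overexpressed RIG-I E373Q, which binds ATP without hydrolyzing it. Here the bait is wild type, whose RNA from measles-infected cells does stimulate, and the extra yield simply comes from extra cells. Transfect 250 ng per well in 24-well plates and read at 24 hours against a GFP pulldown.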